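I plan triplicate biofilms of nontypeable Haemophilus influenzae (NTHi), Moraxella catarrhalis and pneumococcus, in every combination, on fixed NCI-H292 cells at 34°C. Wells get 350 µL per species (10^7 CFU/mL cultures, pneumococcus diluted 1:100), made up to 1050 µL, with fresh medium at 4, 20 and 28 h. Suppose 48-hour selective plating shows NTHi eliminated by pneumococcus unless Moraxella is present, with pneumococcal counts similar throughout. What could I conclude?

Diluting the pneumococcus gives the other species a head start, so could that alone explain NTHi's survival? NTHi has the same advantage in the wells without Moraxella, and there it is eliminated. Each species' inoculum, the final volume and the feeding schedule are matched, so the starting ratio cannot account for the difference. Similar pneumococcal counts also argue against Moraxella simply suppressing the competitor. Removal of pneumococcal hydrogen peroxide by Moraxella's catalase is a plausible mechanism, although counts alone won't identify it. Provided the replicates agree, you could conclude that Moraxella protects NTHi from elimination by pneumococcus in this 48-hour biofilm model, without appreciably reducing pneumococcal numbers.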